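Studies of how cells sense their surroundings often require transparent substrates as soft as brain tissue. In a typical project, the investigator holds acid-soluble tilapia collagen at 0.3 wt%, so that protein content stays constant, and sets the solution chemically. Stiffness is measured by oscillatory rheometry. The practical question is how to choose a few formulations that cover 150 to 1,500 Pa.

The conventional plan is to neutralize the collagen, use NHS and EDC at a molar ratio of 0.5–1, and double the EDC from a few millimolar. However, those ratios give a nonlinear stiffness response, neutralization encourages cloudy fibrils, and even 10 mM EDC leaves a thin, unstable layer.

Instead, supply one mole of NHS per ten moles of EDC, omit the neutralizing buffer, and vary final EDC between 22 and 100 mM. Expect about 150 Pa at the bottom, 800 Pa at 50 mM and 1,500 Pa at the top. Further EDC brings a plateau rather than a decline. Some NHS is needed, since gels without it are two to three times softer.

Dissolve the crosslinkers in water with a fixed amount of NaCl, and combine them on ice with collagen at pH 3. Spin briefly in the cold, pour promptly, and leave overnight at 25 °C. Follow with six 40-minute PBS washes.

These values have a narrow evidence base. For each lot, measure 22, 50 and 100 mM gels and interpolate between neighbors. The recipe does not cover preformed fibrillar gels or cell encapsulation.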